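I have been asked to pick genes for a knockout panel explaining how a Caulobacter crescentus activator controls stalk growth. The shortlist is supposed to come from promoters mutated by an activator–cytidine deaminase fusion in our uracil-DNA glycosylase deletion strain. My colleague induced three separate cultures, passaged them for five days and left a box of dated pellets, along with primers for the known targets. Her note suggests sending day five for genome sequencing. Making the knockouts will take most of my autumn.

Any promoter that falls below detection will never reach my shortlist, so the choice of pellet comes first. Day five sounds sensible because daughters inherit edits. But sequencing counts shares of a population, and cells with costly mutations can be crowded out. In these experiments editing can top out near 24 hours and then sink across targets, even with inducer present and modest dilutions. Selection is the probable cause, though it hasn't been proved.

Could the loss be large enough to matter? With no fresh edits, the odds change by 2^(−sg) for deficit s over g generations. If I suppose s = 0.25 and g = 8, a site at 50% drops to 20%. Weak sites could disappear from my calls altogether.

Here is what I will do.

1. I will confirm that the construct has a very active deaminase on a short linker, away from the DNA-binding end.
2. I will Sanger sequence strong and weak known promoters through the dated pellets, plot the most edited base of each, and take the peak. I can't assume Caulobacter peaks at one day. If everything falls later, I won't conclude that the plasmid broke.
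3. If the box lacks samples bracketing 24 hours, I will repeat the induction from an OD600 near 1.0, diluting fivefold into fresh inducer and saving cells every 12 hours.
4. I will get about 100-fold genome coverage from all three peak cultures and intersect their C-to-T and G-to-A calls. I need parent, empty-vector and deaminase-only controls to subtract, and I will be wary of sites that unrelated regulators also hit.
5. I will scan 100 bases each way from promoter edits for a motif, then run gel shifts on the candidates.

Confirmed binding and plausible function will decide the knockouts. I won't treat editing percentage as affinity, or discard a known target merely because it stayed unedited.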